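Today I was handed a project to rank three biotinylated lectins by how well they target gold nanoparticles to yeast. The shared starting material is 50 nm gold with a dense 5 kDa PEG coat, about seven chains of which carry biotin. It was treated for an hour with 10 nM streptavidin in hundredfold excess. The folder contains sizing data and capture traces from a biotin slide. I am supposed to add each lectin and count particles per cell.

Before touching the lectins, I should remake the gold with a 3 kDa background beneath the 5 kDa biotin chains. At present, each biotin can hide among neighbours of its own length, and streptavidin may reach it with a rate constant of only 10²–10³ M⁻¹s⁻¹. Putting 10 nM and one hour into f = 1 − exp(−kCt) gives under 4% occupancy. Roughly four particles in five, or more, would have nowhere to hold a lectin, and my ranking could mostly reflect nonspecific sticking. Neither the generous excess nor a tidy size distribution rules that out.

That rate constant comes from a narrow range of coatings, so I will check mine. I will feed the new particles slowly into stirred streptavidin at 10, 100 and 1,000 nM, going higher if capture has not plateaued. After washing and equalising particle counts, I will record initial slide capture, less a blocked control, well below the transport limit.

Seven times a batch's fraction of the plateau rate gives an upper estimate of its mean loading m, and exp(−m) estimates the empty share. One verified batch will then supply all three lectins.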